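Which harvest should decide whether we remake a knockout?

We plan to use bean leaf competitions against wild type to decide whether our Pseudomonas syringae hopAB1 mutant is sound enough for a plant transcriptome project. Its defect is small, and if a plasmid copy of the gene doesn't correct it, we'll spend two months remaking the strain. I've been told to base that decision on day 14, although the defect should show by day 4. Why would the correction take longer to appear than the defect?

Best answer: The cause is unsettled, but the lag is real. In these bean competitions, a plasmid-complemented hopAB1 mutant shows no detectable rescue at day 4 and partial rescue at most at day 7. By day 14 it recovers much or all of the deficit. This happens even with the native promoter, so an early harvest could have you remaking a sound strain.

One explanation is that the plasmid alters gene dosage or expression in a way that prevents early rescue. Another is that the cost of carrying the vector hides the gene's benefit during rapid growth. Sampling late works either way, although it doesn't show that the early defect was repaired.

Keep the gene's own promoter and ribosome-binding site. Compete the complemented mutant and an empty-vector mutant separately, 1:1 against wild type, with three replicates and a repeat experiment. Divide each output mutant-to-wild-type ratio by its input ratio. You need the empty-vector comparison because a defect can fade unaided. Hold off on rebuilding, harvest at day 14, and release the mutant for transcriptomics when the complemented index is significantly higher than the control's.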